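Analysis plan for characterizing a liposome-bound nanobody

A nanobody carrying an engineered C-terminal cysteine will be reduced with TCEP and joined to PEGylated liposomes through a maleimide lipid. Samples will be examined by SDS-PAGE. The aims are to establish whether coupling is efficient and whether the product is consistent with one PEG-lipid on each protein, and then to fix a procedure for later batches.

The default reduction will be 5 minutes at room temperature with a 200-fold molar excess of TCEP, followed by desalting. The alternative will be 15 minutes on ice. Liposomes will combine 4 mol% maleimide-PEG-DSPE with 4 mol% methoxy-PEG-DSPE, since less maleimide lowers yield.

Loss of free protein will not suffice as evidence of success. Reduction for 15 minutes at room temperature with coupling at 8 mol% maleimide can put a 15.6 kDa nanobody near 25 kDa instead of 18.5 kDa. Additional lipids on the opened internal disulfide are the likely cause, but apparent mass will not be converted into a lipid count, because PEG can alter mobility.

How widely this occurs is unsettled, as it rests on unquantified patterns from one protein. We will therefore couple mildly and harshly reduced aliquots to a common liposome batch and run them alongside free nanobody. Absence of a heavy conjugate will permit routine reduction. An unchanged heavy share will prompt milder treatment and examination of migration artifacts and side reactions. A share that increases with harshness will commit us to the mildest efficient condition.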